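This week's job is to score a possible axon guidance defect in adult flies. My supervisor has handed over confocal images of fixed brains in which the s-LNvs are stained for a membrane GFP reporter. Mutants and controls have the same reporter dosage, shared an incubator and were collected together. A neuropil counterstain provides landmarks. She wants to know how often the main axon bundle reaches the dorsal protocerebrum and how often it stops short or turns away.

Seeing fixed s-LNvs makes me check the scale of the question. Their boutons lose abundant thin filopodia during fixation, however good the tissue looks, and counting those would mean imaging fresh brains in saline with no fixative. Here I am following an entire axon bundle. Its route survives fixation, so the existing images will do.

I will define the target region from the counterstain, hide the genotypes and follow each bundle through its stack. Each will be classed as arriving, stopping short or turning away. A hemisphere torn along the route will be marked unscorable. Among brains with both sides scorable, I will call a brain affected if either bundle fails to arrive, which keeps one observation per animal.

Then I will report the affected fraction for each genotype with confidence intervals and compare them using Fisher's exact test. Temperature and membrane-targeted GFP may influence terminal remodelling, but both groups shared those conditions. I can start scoring this afternoon.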